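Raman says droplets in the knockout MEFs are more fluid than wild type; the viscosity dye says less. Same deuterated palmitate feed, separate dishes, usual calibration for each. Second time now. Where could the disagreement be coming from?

My best bet is that both are right about different things. The C–D spectrum reports the conformational order of chains derived from your labeled palmitate, while the dye reports friction in its own surroundings, labeled or not. If the knockout desaturates more of the palmitate or disperses it among unsaturated chains, while also storing more cholesteryl ester, the labeled chains could be less ordered in a more viscous droplet. Dyes also tend to be excluded from crystalline lipid, so partly solid wild-type droplets could look ordered by Raman while the dye sees only the remaining liquid.

Next I would suspect droplet size. If knockout droplets are smaller, their pixels include more dye from surrounding membranes, which can read as more viscous, and their weaker Raman spectra are more sensitive to baseline errors. Check this first because it needs no new experiment: compare only the centers of size-matched droplets and see whether the disagreement survives. In the same files, look at C–D relative to C–H, the 1655/1440 cm⁻¹ unsaturation ratio and the sterol band near 700 cm⁻¹ for a composition difference.

The dye readout could also be misleading. Intensity depends on loading, so use lifetime if you can, and check that a threefold lower concentration gives the same answer. Finally, make sure that temperature, fixation and time since feeding match. Palmitate-rich stores can change phase between room temperature and 37 °C, and the two genotypes may do so at different points.

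For the next run, measure the same live droplets both ways at 37 °C on gridded dishes, taking Raman before adding the dye to avoid fluorescence. Include both genotypes without palmitate to see whether the dye difference depends on the feed. If the methods now agree, handling or sampling was responsible. If they still disagree, run TLC or lipidomics for cholesteryl ester and triglyceride, with mass spectrometry for desaturation of the label, and report chain order and microviscosity as separate properties.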